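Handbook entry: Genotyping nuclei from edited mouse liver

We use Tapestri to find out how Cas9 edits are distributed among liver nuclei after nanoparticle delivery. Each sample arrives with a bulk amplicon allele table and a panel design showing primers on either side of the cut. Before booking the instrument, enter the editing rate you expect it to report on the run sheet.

1. Count bulk deletions over roughly 40 bp separately, because short droplet amplicons can undercount them despite intact primer sites.
2. Subtract their lengths from the panel amplicon. Products under about 170 bp may be recovered poorly.
3. For unvalidated short amplicons, enter E × (1 − L), where E is the bulk edited fraction and L is the long-deletion share of edits. This assumes missed alleles are scored as unedited.
4. Compare deletion sizes from both assays on one liver, because evidence for this discount is limited. Drop it if long deletions are recovered.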